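It is easy to assume that two tubes made to one recipe hold the same thing. Yet particles of peptide and messenger RNA can damage cells when fresh and be gentler after weeks of refrigeration. Free peptide probably causes the harm, and may gradually join the particles or stick to the tube.

Likewise, a DNA copying reaction may look finished when it isn't. Cool it to digest spare primers, and the polymerase Dpo4 extends primers that now pair, making unwanted duplexes. Removing the polymerase first prevents this.

By different routes, both mixtures change while their components remain together.

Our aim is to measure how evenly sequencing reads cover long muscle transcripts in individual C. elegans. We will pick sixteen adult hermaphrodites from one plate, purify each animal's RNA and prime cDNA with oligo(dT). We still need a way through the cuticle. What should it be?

Any slow way of opening a specimen gives its contents time to react. Match the parts for the customary warm digestion.

| Case | Wait | Change |
|---|---|---|
| Particles | Refrigeration | Free peptide probably declines |
| Copying reaction | Primer digestion | Polymerase makes duplexes |
| Worm | Cuticle digestion | Nucleases probably cut RNA |

Broken messages would lose coverage at their 5′ ends, which could be mistaken for biology. Ageing may benefit the particles, but this wait gains nothing.

**What to know:** Detergent and proteinase K incubation can substantially degrade worm RNA at an unchanged yield, despite later shearing and purification. Bead milling without it gives comparable amounts of essentially intact RNA.

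**What to do:** Mill each intact worm immediately in 350 µL of guanidine-based RLT with 1% beta-mercaptoethanol, then column-purify. Pilot a 5 mm steel bead and two 2-minute runs at 20–30 Hz on pools of about 30, seeking sharp ribosomal peaks.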